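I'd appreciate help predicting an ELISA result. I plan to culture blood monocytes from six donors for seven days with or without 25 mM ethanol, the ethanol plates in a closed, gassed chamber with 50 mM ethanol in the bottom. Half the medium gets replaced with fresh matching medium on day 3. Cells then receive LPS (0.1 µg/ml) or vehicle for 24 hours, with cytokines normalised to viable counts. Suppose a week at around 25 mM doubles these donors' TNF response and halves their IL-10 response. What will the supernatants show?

Your prediction depends mainly on whether the cells spend the week near the intended dose. Ethanol readily escapes from plates in an open incubator, and losing most of it early would weaken both effects. Your closed chamber addresses that, because the reservoir supplies ethanol vapour and removes the gradient that would drain the wells. The day 3 feed also brings the concentration back towards 25 mM. Substantial underexposure would take a persistent leak or an exhausted reservoir, and nothing you describe suggests either.

The opposite drift is possible, since a 50 mM reservoir can transfer ethanol into 25 mM medium. However, a reservoir at twice the target is a conventional way to offset losses during gassing and opening, and the feed limits accumulation. Some upward drift might alter the size of the effects, but it is unlikely to reverse them or cause extensive death. Normalising to viable counts also covers modest differences in survival.

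I would expect the LPS-stimulated ethanol cultures to show about twice the TNF and half the IL-10 per viable cell of each donor's LPS-stimulated controls, giving a roughly fourfold higher TNF to IL-10 ratio. Both cytokines should be measurable at 24 hours. Vehicle-challenged wells should be low or below detection with or without ethanol, and although absolute concentrations will vary among donors, the paired shifts should follow that pattern.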